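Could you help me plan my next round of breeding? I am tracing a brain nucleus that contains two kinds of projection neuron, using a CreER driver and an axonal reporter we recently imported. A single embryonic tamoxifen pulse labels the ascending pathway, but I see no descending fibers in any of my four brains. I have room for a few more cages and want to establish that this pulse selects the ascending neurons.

Most people would first breed more of the same mice. However, a reporter that works poorly in descending neurons will miss them every time. Spend your cages on two controls. First, test this reporter under an induction known to tag descending neurons, confirmed with a broad Cre-dependent nuclear reporter. If their axons stay invisible, your present negative means nothing. Second, repeat your original pulse with a tracing reporter at another locus, changing nothing else. Claim selectivity only if the pathway remains absent with a reporter that demonstrably can reveal it.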